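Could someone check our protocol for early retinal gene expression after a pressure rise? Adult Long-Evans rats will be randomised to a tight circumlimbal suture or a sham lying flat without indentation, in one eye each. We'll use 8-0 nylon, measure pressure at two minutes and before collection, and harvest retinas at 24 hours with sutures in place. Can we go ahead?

Best answer: Reviewers often object to counting fellow eyes as independent, but you use only one per rat. That leaves the question of a control that wears the same device as the treated group. Whenever such a control develops the condition under study, the measured effect shrinks.

In this model, flat loops appear to tighten gradually and can produce sustained hypertension within three to five weeks, even in adults with normal postoperative readings. In a long experiment, pressure-responsive genes could then change in both groups and be missed, so shams would need visible gaps and weekly pressure checks.

That process takes weeks, and your tissue will be collected after one day. Over that interval, tight sutures raise pressure immediately while flat ones leave it normal, giving the contrast you want with matched surgical handling. Go ahead with the flat shams and your two scheduled readings.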